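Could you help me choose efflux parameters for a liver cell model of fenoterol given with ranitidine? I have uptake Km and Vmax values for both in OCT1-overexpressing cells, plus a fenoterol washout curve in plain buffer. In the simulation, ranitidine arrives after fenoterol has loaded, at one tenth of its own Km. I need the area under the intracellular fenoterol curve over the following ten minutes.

Measure washout with ranitidine present before calculating that area. Your constants give 9% external occupancy, which invites a small upward adjustment to efflux. They say nothing about the inner face, however. An added OCT1 substrate at low occupancy can instead slow export, leaving about twice as much probe by two minutes.

1. Preload fenoterol for an hour, rinse twice, and apply buffer alone or your simulated ranitidine concentration. Include empty-vector cells.
2. Quantify both drugs in lysates at 0, 0.25, 0.5, 2, 5 and 10 minutes.
3. Calculate R, the treated-to-buffer fenoterol ratio. With equal loading and single-exponential loss, ln R = (k_buffer − k_treated) × t.
4. If ln R is linear, use the fitted constants. If it jumps and levels off, one altered rate constant will not do, so integrate the measured curves by the trapezoidal rule.

Meanwhile, simulate doubled retention alongside unchanged and faster efflux. The doubling rests on little evidence and may not hold for your pair. Expect smaller effects if liver cells express less OCT1.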